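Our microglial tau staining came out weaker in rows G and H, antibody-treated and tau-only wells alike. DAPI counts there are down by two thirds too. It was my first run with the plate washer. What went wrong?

Most likely the washer stripped cells from rows G and H. Losing DAPI counts across both treatments points to detachment, which could also explain the weaker tau signal.

1. The aspiration pins may be too low there because the plate or manifold isn't level. Look for scrapes or bare patches in the same place in each well. Reseat the plate, check the plate definition and raise the pins to leave about 50 µl.
2. Dispensing may be uneven, with partly blocked pins jetting or leaving wells to dry. Dispense dyed water into a spare plate and compare rows before and after aspiration. Clean and prime the manifold, then use the slowest flow, aimed at the wall.
3. If the washer checks out, suspect uneven seeding or evaporation, though evaporation should affect row A too. Remix cells between rows and fill the perimeter wells with PBS.

The quickest test is to image a spare plate of cells, wash it rotated 180 degrees, and image it again. If the loss moves to A and B, it's the washer. Until that's fixed, wash by hand, especially before fixation.

For this run, check tau intensity per cell, since whole-well signal falls with cell number. I'd still exclude G and H because the remaining cells may be unrepresentative. The other rows are usable if counts are even and enough controls remain.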